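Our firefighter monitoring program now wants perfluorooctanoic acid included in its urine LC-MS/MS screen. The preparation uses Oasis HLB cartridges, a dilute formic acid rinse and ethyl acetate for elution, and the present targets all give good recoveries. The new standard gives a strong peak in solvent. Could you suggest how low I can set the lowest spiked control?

A urine peak comes only from what the cartridge captures and then releases, steps your solvent standard skips. Your conditions can lose much of this acid while sparing other targets. Supporting data are sparse, so first run HLB alongside Bond Elut Plexa, with blanks and pooled urine spiked in triplicate before or after extraction. The before-to-after area ratio gives recovery. Include every target, as polar neutrals may favor HLB. Replace the sorbent or eluent if needed, then set your control using recovery multiplied by the fraction of signal surviving urine suppression.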